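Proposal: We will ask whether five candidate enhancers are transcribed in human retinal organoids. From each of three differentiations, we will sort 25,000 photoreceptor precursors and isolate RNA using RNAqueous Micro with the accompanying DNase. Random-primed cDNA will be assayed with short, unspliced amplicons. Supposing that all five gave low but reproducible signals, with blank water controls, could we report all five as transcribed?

Review: I would not accept that inference yet. Your negative control never contained the material that the purification is supposed to remove, so it cannot show that removal worked. Residue that arrives with the sample and resembles the target produces just this pattern of clean blanks and consistent weak positives.

All five sequences occur in every cell's genome. A little surviving DNA would make each appear transcribed, and you could build the project on inactive elements.

The kit gives me particular reason to ask. On small amounts of zebrafish embryo, its DNase leaves DNA behind, some of it even after further digestion. The RNeasy Plus Micro gDNA Eliminator column, used alone, leaves very little. The difference remains unexplained, and the evidence is too slight to assume it holds for organoids.

Please pilot RNeasy at 25,000 cells. Omit reverse transcription and test 2 ng of RNA for your amplicons and for Alu, a multicopy repeat that can expose contamination missed at single loci. Judge Alu against no-template wells, since reagents may carry human DNA. If the enhancers amplify, apply a heat-labile double-strand-specific DNase and test again. Report only those whose signal depends on reverse transcription.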